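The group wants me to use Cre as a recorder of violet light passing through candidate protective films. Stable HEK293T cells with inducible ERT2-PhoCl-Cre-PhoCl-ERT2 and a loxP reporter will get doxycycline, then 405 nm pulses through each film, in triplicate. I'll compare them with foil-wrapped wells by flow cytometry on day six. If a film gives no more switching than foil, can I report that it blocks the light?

That claim rests on silence from a detector whose every molecule must be tripped twice. If the two events are independent and each is uncommon, their coincidence is much rarer still. A detector built like that can stay silent through a substantial stimulus.

In these cells, light must sever PhoCl on both sides before Cre is rid of its cytoplasmic anchors. The construct can fail to recombine even with enough light to photoconvert it visibly. I can't be sure that the double requirement is the cause, since the failing form also lacks the start of Cre. Whatever the reason, a transparent film could score the same as foil, and I'd certify protection that isn't there.

I need a recorder that demonstrably responds. I'll build it from full-length Cre with an unfused N-terminus, one PhoCl, and two ERT2 domains in tandem, so that a single cut removes all the retention. Its dark leak could hide a weak signal, so I'll keep expression modest, titrating doxycycline from 2-10 nM for 24 hours and exposing just after washout. Every plate will have uncovered wells as well as foil-wrapped ones. Only if those clearly differ on day six will I interpret the films, and then only as reducing the light below what this recorder detects.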